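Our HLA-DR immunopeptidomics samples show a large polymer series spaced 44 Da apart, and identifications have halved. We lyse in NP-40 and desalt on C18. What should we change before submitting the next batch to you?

The likeliest source is the NP-40. Its ethoxylate chains give the 44 Da ladder, and C18 concentrates it along with your peptides, which it then suppresses. For the next batch, I'd make these changes:

1. Wash the captured HLA-DR more thoroughly, with at least 10 to 20 bed volumes each of detergent-free 150 mM salt, 400 mM to 1 M salt, 150 mM salt again, and 20 mM Tris at pH 8. Move the beads to a fresh tube or column before acid elution.
2. Replace NP-40 with about 1% CHAPS, or 1% octyl glucoside with 0.25% deoxycholate, checking HLA-DR recovery on a pilot. IGEPAL and Triton give the same problem.
3. Elute from C18 with about 30% acetonitrile in 0.1% TFA, which leaves more detergent and protein behind than a high-organic elution.
4. Use fresh LC-MS solvents and glassware that has never seen detergent, since free PEG gives the same spacing.

Before committing valuable material, send us a full process blank, a C18-only blank and one pilot sample. A ladder only in the process blank points to lysis or capture, while one in both implicates solvents, plastics or cartridges. Late elution also favours detergent over free PEG.

Existing samples may be rescued by strong cation exchange, which lets the neutral polymer wash through, though expect some peptide loss.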